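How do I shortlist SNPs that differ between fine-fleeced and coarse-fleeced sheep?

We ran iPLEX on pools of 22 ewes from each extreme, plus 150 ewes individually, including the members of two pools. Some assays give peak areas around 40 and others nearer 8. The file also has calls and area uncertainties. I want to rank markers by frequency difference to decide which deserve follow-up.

Those areas near 8 stand out. An absent allele often gets a little area, probably from baseline noise, and the same stray signal distorts a peak of 8 about five times as much as one of 40. Your ranking could partly reflect assay quality.

Take the uncertainty off each area in ewes and pools, giving x = area_A − uncertainty_A and y = area_B − uncertainty_B. Homozygote scatter can shrink markedly, with heterozygotes scarcely affected. Require x + y of roughly 3 or more, floor negatives at zero, then get p = atan2(y, x)/(π/2) using radians.

Calibrate each marker with straight segments through (AA mean, 0), (AB mean, 0.5) and (BB mean, 1), clamped at both ends. Homozygotes lying inward compress frequency differences, which a heterozygote correction cannot undo. Rank the calibrated differences.

Better rankings from subtraction are unproven, so confirm that your clusters tighten and that the two checkable pools match their ewes. Be wary of rare alleles, because real traces may be subtracted away.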